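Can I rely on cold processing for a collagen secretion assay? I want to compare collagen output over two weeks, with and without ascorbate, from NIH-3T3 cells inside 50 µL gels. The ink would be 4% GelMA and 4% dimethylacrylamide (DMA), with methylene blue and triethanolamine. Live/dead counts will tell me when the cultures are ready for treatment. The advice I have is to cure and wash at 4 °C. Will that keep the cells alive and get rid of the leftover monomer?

You can count on the cold cure to improve survival. At 4% DMA, it gives about twice the day-two viability of a room-temperature cure, though some cells still die. You cannot count on the wash to clear the monomer. Most DMA is unreacted after a short cure, and neither the amount a wash removes nor the separate benefit of washing cold is established. Include it because it costs so little.

DMA kills these cells, so ordinary bench casting would leave you measuring collagen from a badly depleted culture. Put your effort into the recipe and the cure.

First, bring DMA down to 2%, keeping your 4% GelMA. Expose a cell-free gel to 625 nm light for about ten minutes at 4 °C, then leave it at 37 °C for an hour. It must stay intact, because cold both slows curing and sets GelMA reversibly. Extend the exposure if it fails.

On casting day, have the moulds and wash medium already chilled. Add the cells last and cure at 4 °C straight away, as waiting in the ink harms them even on ice. Give each gel ten minutes in 3 mL of medium at 4 °C, then warm it in fresh medium.

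Use the same chilling time throughout, and divide each casting between your two treatments. Chilling stiffens some GelMA formulations, and fibroblasts respond to stiffness, so measure it in your gels and in room-temperature controls.

Stain spare gels on days one and seven. An immediate stain would miss cells that die later. Expect viability near two-thirds on the first day and recovery within a week. Start the ascorbate comparison once the day-seven count shows that recovery.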